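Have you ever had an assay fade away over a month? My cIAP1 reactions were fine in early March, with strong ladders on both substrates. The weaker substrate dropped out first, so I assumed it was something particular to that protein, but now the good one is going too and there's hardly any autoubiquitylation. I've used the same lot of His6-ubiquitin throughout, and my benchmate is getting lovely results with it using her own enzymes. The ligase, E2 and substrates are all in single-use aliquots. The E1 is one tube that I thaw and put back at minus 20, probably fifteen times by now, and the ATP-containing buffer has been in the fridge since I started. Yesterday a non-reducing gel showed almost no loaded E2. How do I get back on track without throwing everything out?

Your E1 has most likely died from repeated thawing, with old ATP as the second suspect. Poor E2 loading puts the fault upstream of cIAP1, your benchmate's results clear the ubiquitin, and the weaker substrate would naturally disappear first as charging declined.

1. Borrow some of her E1 and make fresh buffer with fresh ATP.
2. Set up four charging reactions, testing each E1 in old and fresh buffer. Use about 100 nM E1, 2 to 5 µM of your E2, 20 to 50 µM ubiquitin, 2 mM ATP and 5 mM magnesium chloride.
3. Stop them after 10 minutes at 30 to 37 °C in non-reducing sample buffer, and run them unboiled. Look for E2 shifted up by about 10 kDa.
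4. Replace whichever component fails, or both if only her E1 in fresh buffer works well. If all four fail, try her E2, since your batch would be the next suspect.

Once charging is back, confirm with autoubiquitylation and your good substrate before trying the weaker one.

Snap-freeze the replacement E1 in single-use aliquots and keep it at minus 80. Store neutralised ATP in aliquots at minus 20, and add it and any DTT on the day. You can very probably keep your ligase, E2, substrates and ubiquitin.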